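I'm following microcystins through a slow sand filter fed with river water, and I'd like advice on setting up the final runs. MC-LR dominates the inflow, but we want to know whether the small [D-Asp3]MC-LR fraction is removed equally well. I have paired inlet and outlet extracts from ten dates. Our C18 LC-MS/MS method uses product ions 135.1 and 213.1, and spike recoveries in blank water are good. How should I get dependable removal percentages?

Acquire every pair with 981.5 → 539.3 as the quantifier and 981.5 → 375.2 as the qualifier. This combination places the missing methyl at residue 3, which your present ions cannot do. Where MC-LR is plentiful, isomers short of one Adda backbone methyl may sit under the [D-Asp3]MC-LR peak and feed both of your current channels. Retention and ion ratio can look normal while your removal figure describes a mixture. Spiked blanks cannot reveal this, because they lack those isomers.

Add channels for 553.3, 361.2 and 585.3, the interferents' fragments offset by 14 Da, and look for aligned peaks beneath the target. Their levels are unpredictable, so examine inlet and outlet alike. Keep 135.1 too, since a concentration above those from 539.3 and 375.2 points to extra isomers.

Make sure the target separates from MC-LR, which approximately marks [Dha7]MC-LR, another source of 539.3.

Validate the quantitation limit on the new, less intense ions, concentrating outlet extracts if needed. Then calculate percent removal as 100 × (1 − outlet/inlet), using the 539.3 concentrations.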